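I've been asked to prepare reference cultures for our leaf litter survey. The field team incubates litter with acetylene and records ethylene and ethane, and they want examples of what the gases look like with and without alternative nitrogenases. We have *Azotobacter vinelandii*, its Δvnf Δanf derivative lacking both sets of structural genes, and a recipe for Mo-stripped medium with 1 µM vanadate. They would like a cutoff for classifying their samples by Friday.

My first thought is to label the deletion strain "negative", but what does it still contain? It can build FeV-co, and under Mo starvation it piles up NifDK, which plausibly takes that cofactor. In this medium I should expect roughly the parent's ethylene output and the same ethane fraction, around 0.6%. My two references could be indistinguishable.

So I need a different panel. Cultures given 1 µM Mo will represent conventional activity, with ethane probably undetectable. I'll request ΔnifDK to represent alternative proteins, and use uninoculated medium for background. The double deletion stays, as a test of whether ethane appears without those proteins.

For the starved cultures, I'll do three passages with ammonium and no added Mo, wash, and derepress for about eight hours. Ethane needs 500 µL injections on Porapak N at 60°C. PCR, immunoblots and cellular Mo measurements will check the panel.

I can't promise a cutoff that identifies a protein, and demanding 2–3% ethane would miss Mo-independent activity. The cofactor explanation is only inferred, and this behaviour is untested in litter organisms. The team will need protein evidence alongside their gas ratios.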